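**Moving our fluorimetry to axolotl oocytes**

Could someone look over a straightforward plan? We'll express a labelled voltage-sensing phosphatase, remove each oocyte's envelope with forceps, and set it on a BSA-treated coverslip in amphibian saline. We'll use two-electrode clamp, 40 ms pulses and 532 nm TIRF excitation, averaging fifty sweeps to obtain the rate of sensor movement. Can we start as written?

**Best answer**

You have a large cell lying on a nonconducting floor, and all your signal comes from where they touch. Ions have to squeeze in from the perimeter of a contact like that. The tighter the fit, the longer the interior takes to reach a new voltage.

With peeled Xenopus oocytes on bare glass, this slows optical responses even though the electrode trace looks excellent. I suspect the same for axolotl, in which case you would underestimate the sensor's rate, and averaging would just give you a cleaner wrong number. BSA makes glass less sticky, but a few nanometres of protein is no assurance of a useful current path.

What you want underneath is a swollen, saline-filled spacer, thinner than the 100 nm or so that TIRF illuminates. For Xenopus, 750 kDa polyethylenimine does the job, so don't rule it out for being positively charged. Give thoroughly cleaned coverslips half an hour in about 8.6 mg/mL, made up in saline, then wash extensively and keep them under saline.

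Since the transfer to your species is unproven, first stain some oocytes with the fast voltage dye di-8-ANEPPS and record from their undersides on bare and polymer-coated glass. The coating should speed the response. Start the real experiment once charging outpaces your sensor severalfold.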